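Seeing equal-sized protein clumps in normal and mutant yeast, a hasty reader would decide that the mutation does nothing. But the tagged fragment commonly used to trace the prion protein Sup35 can abolish a real difference, possibly by drawing in proteins that split the clumps. A tagged full-length copy preserves it. Tracers for the same target can differ in how much they meddle, and being customary is no protection.

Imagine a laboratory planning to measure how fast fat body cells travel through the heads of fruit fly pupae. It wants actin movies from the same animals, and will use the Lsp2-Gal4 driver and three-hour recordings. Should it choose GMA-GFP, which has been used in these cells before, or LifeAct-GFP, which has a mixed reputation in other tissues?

Either option places a foreign molecule on the machinery being measured, where it can change the output with no sign of illness. The actin reporter is this experiment's tagged fragment, and speed is its clump size. If the reporter hampers movement, the laboratory will publish a reduced speed as the natural one.

Yeast cannot tell us which reporter does so, but the answer in these cells is known. Choose LifeAct-GFP, which does not significantly change speed. GMA-GFP does, apparently downwards and for unknown reasons. A third option, Utrophin-GFP, slows cells too, but betrays itself with thick actin bundles. GMA-GFP gives no such warning, so its good pictures and past service are no guarantee.

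Before trusting the baseline, the laboratory should track red-labelled nuclei with and without LifeAct-GFP, in about 20 pupae each, at matched frame intervals. If it can film only one genotype, it should use LifeAct-GFP and report the speeds as those of reporter-expressing cells.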